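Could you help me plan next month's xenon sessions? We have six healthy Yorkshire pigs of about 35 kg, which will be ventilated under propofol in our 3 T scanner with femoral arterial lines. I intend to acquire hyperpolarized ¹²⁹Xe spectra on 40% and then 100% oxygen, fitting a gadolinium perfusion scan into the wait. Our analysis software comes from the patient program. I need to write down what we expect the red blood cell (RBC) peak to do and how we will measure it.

Write down a decrease of about 2 ppm, with the membrane peak stationary near 197 ppm. Experience with human blood would suggest a rise that levels off at full saturation. Pig blood goes the other way and apparently keeps going, even though both your settings will saturate arterial hemoglobin. Build the experiment around arterial oxygen pressure (PaO₂).

For your forecast, take RBC shift ≈ 208.8 − 0.01 × (PaO₂ − 180) ppm over roughly 180–390 mmHg. A pig reaching 350 mmHg should be near 207.1 ppm. Across the full range, also anticipate around 10 Hz more RBC linewidth and 20% more RBC signal relative to membrane.

On scan days, move the perfusion scan to the end, since contrast could confound the shifts. Run 40%, 100%, 60%, 80% and then 40% again. Let each mixture settle for about 20 minutes, draw femoral blood right before the xenon breath, and keep inflation identical. The closing baseline matters because the forecast has little evidence behind it, and effects of time and contrast have not been excluded.

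Before fitting, reset your software's starting values and bounds from your averaged pig spectrum. A search around the human 218 ppm could miss the peak entirely. Work in the time domain, making the membrane line Voigt and the other two Lorentzian.

Tabulate RBC minus membrane beside the gas-referenced positions. A true response should narrow that distance from about 12 to 10 ppm while displacing the membrane only about 0.1 ppm. If both slide equally, suspect the gas reference.

Then regress shift on measured PaO₂, using the middle settings to judge a straight line against a − b × ln(PaO₂). If you also want to predict PaO₂, accept linewidth and its product with shift only when they reduce error in pigs left out of training.

Finally, match lobes for regional comparisons, label any oxygen map unvalidated, and confine your conclusions to healthy pigs.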